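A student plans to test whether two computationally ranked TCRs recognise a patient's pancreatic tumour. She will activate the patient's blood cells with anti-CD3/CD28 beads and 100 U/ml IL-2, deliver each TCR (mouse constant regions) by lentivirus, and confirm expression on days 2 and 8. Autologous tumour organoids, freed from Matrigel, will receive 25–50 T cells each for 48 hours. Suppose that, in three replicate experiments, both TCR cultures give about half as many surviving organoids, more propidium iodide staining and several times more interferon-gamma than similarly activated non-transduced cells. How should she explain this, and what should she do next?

If this result later proved misleading, the step to revisit would be transduction, because the control cells received neither virus nor a new receptor. Could those alone cause killing? Bead-activated cells in IL-2 do have some nonspecific cytotoxicity, but the control shares that activation. Lentiviral vectors do not ordinarily add much over a week, and mouse constant regions provide no antigen-binding site. Halving organoid survival while raising interferon-gamma several-fold would require a far larger effect than either is likely to produce.

The expression checks would also miss pairing between introduced and endogenous chains, which can create new specificities. However, mouse constant regions favour correct pairing, and the remaining mixed receptors would differ from cell to cell. Few should happen to recognise these organoids. The targets are also autologous, so ordinary alloreactivity is not an explanation.

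She should therefore read the result as good evidence that both TCRs recognise the patient's tumour organoids and direct their killing. Next she should confirm HLA dependence with class I blockade or B2M knockout, using class II blockade if the receptors came from CD4 cells. An irrelevant TCR in the same backbone fits easily into that experiment, and I would expect it to behave like the non-transduced cells. She can then titrate the T cells and test matched normal cells, ideally pancreatic organoids, to learn whether recognition is tumour-selective before pursuing the antigens.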